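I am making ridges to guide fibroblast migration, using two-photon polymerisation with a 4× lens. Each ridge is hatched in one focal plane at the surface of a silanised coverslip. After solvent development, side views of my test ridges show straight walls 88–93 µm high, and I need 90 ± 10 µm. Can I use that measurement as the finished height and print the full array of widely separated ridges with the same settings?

Best answer: Yes, go ahead. The height of a developed layer becomes misleading when you use it to decide how far apart to stack further layers. With low-magnification optics, such layers can overlap on paper and still shrink or separate in the developer, probably because they meet at weakly cured margins. That kind of part needs its spacing chosen from developed multilayer blocks.

Your ridges are each written in a single plane, directly on the glass. They have no joints between layers and no vertical spacing to choose. What you measured is already the finished object, and it has already survived the solvent.

Keep the power, speed, hatch distance, silanisation and development unchanged. Locate the glass surface at several points across the array and correct for tilt, since the focus position determines how much of the voxel stands above the coverslip. Then print, develop, and measure a few ridges at the centre and corners. If they are straight and between 80 and 100 µm high, the array meets your specification.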